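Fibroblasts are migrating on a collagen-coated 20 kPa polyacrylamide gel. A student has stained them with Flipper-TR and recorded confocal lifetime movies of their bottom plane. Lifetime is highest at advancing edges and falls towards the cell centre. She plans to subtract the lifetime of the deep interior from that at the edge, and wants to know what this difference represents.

Each pixel mixes photons from attached and free membrane. At distance d from the outline, τ(d) ≈ τ₀ + g(d) + f(d)δ, where τ₀ is the attached baseline, g the protrusive contribution, f the free-membrane fraction and δ the free-minus-attached offset.

On glass, δ is about 0.25 ns, and f rises within 1–2 µm of the outline, creating an actin-independent rim. These cells are on polyacrylamide, where no offset is evident between 0.1 and 50 kPa. The last term drops out, leaving τ(edge) − τ(interior) ≈ g(edge) − g(interior). She can subtract as planned and read the result as the protrusive rise in lifetime.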